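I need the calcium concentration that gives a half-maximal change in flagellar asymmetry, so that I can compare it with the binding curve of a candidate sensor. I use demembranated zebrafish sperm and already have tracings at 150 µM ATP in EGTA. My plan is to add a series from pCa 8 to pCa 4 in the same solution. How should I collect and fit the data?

Your midpoint depends on measuring the top of the curve, and your present solution may remove it. Higher ATP makes these sperm beat faster but lets fewer reactivate, especially as calcium rises. At pCa 4, 150 µM may leave nothing to trace. You would then fit a truncated curve from whichever cells still moved, and your EGTA tracings would give no warning.

1. Make a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Strip the sperm in 20 volumes of it with 0.1 mM EGTA, and keep them on ice for no more than an hour.
2. Work on the two ends of the series first. Dilute sperm into 10 volumes of base with 0.1 mM EGTA or 0.1 mM CaCl₂, nominally pCa 4. At each end, try 50, 100, 150 and 200 µM ATP, always with 50 µM ADP to narrow the spread of frequencies.
3. Score the proportion beating apart from speed, and **pick the ATP that gives the most steady beaters at pCa 4**. Expect about 50 µM, but trust your own counts, because the cutoff is poorly established across buffers. If only calcium samples fail, go lower.
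4. Run the entire series at that level, including a new EGTA baseline. Calculate free calcium allowing for EGTA, magnesium and nucleotides.
5. Record head-attached cells with unobstructed tails at about 100 frames per second. Trace five or more frames through one cycle and fit pooled tangent angle against arc length, θ(s) = κs + b. Use |κ| as asymmetry, treating regions separately if residuals are skewed.
6. Fit a sigmoid to |κ| against pCa, and quote its midpoint only if both plateaus are defined. Leave motionless cells out of this fit, and plot the fraction beating beside it.

State the ATP and ADP concentrations with the midpoint, since it applies to those conditions.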